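A flask of mosquito cells can be PCR-positive for densovirus and still yield no viral small RNAs. I gather that sequencing sees only what the cell's defences have processed, and that they probably don't process every resident virus.

I've also been reading about tadpole vision, scored by swimming after a moving pattern. Fed animals often stay put, probably because they are full, and so fail despite good eyes. In both cases, the signal needs a response that isn't guaranteed.

Now for my own blot.

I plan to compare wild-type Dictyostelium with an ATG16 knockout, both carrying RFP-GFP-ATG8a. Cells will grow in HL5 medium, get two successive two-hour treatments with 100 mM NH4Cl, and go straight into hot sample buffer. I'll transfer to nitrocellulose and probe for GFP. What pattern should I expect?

My instinct says free GFP, but that also assumes a further response, whose failure would disguise a positive. Autophagy is my infection or eyesight, and cutting between the fluorophores is my processing or swimming. Without that cut I'd record two zeros and miss the defect. Tadpoles can be fasted, but I have to change what I measure.

With this treatment, the product is known to be able to persist as intact RFP-GFP, with free GFP undetectable. So I expect full-length reporter near 70 kDa and product near 54, weaker but perhaps still present in the knockout. I'll leave the membrane uncut, confirm the product with anti-RFP, and compare background-subtracted anti-GFP signals as product / (product + full-length).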